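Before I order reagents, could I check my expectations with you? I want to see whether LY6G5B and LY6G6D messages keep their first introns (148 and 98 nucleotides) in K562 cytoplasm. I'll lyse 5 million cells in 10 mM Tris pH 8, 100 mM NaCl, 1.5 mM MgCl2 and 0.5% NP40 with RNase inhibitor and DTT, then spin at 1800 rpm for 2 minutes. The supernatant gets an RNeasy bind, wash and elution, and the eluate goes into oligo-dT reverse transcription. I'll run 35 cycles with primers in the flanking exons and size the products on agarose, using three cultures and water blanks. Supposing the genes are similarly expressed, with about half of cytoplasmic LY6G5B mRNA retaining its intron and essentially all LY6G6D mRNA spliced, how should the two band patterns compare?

I'll start at lysis, where NP40 with magnesium releases cytoplasm while leaving nuclei largely intact. The spin should remove most genomic DNA and nuclear precursor RNA. Both message forms are long enough to bind the column, and oligo-dT should copy them similarly.

My main question is whether DNA follows them, since there is no DNase step, a genomic product would match the retained product, and water blanks would not reveal it. As a rough estimate, if a few percent of the DNA escapes the pellet and a tenth of that survives the column, about 0.01 copies of each locus remain per cell. Thirty-five cycles can detect that on its own, but here it competes for the same primers with a shorter, spliced cDNA. At even one or a few messages per cell, I would expect a faint band at most. Making LY6G6D look half retained would take much poorer fractionation or barely expressed genes. Leaked nuclear precursor should likewise be a minor template.

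At amplification, the shorter product will be somewhat favoured, and late cycles can create heteroduplexes between the two forms. An extra 148 bases is unlikely to suppress the longer product with adequate extension time, although I would not read the band intensities as an exact ratio.

I therefore expect LY6G5B to give two clear bands 148 bp apart, of broadly comparable intensity, possibly with an additional heteroduplex band. LY6G6D should give one dominant band at the spliced size, with little or nothing 98 bp above it. I would add DNase to the order and run a no-RT sample to confirm that the upper band comes from RNA, particularly if expression proves very low, but the contrast should be visible with your preparation.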